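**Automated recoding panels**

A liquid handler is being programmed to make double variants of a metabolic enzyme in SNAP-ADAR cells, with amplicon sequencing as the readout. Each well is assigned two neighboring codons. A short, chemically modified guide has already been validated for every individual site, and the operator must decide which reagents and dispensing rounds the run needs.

Dispense both existing guides into one transfection mix at their validated doses. Separate rounds or dual-site guides are probably unnecessary even where footprints overlap, because these guides seem to release the RNA after editing it. Evidence across pairs is sparse, so include wells pairing each guide with a distant, enzyme-recruiting guide at matched total dose. Sequester guides with complementary DNA before reverse transcription, then compare each site's fraction of G reads. Reserve staggering or redesign for losses unique to the overlapping pair, and titrate the dose if every partner lowers editing.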